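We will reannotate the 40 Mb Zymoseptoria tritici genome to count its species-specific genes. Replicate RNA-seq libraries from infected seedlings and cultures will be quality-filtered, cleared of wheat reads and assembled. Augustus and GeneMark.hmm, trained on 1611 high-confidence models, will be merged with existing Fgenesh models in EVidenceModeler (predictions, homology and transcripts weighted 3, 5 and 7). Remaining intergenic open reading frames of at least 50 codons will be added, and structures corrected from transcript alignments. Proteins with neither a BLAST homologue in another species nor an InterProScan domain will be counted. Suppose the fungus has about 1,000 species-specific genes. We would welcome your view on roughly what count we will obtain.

Let's follow what each step lets through. Our final test rewards the absence of a homologue and a domain, so almost any accidental reading frame will pass it.

Filtering wheat reads removes host material, and any survivors should mostly fail to align to the fungal genome. Augustus, GeneMark.hmm and Fgenesh will make some false calls, but training and evidence weighting restrain them. We might gain roughly hundreds of false orphans there, which is appreciable against 1,000.

Then we add every remaining intergenic reading frame of at least 50 codons, bypassing that weighting. At about 50% GC, roughly one random codon in 21 is a stop, so the chance of running 50 codons without one is about 9%. With roughly 20 Mb of intergenic sequence, we have 40 million triplet positions across both strands and around 600,000 ATGs. Allowing for starts that share a stop leaves roughly 40,000 chance reading frames. Removing overlaps, repeats and sequences with BLAST hits could cut that severalfold, but we would need to lose about 99% to make it minor. Correcting structures from transcripts does not delete unsupported models.

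As written, we should expect tens of thousands of apparent species-specific genes, roughly 10,000 to 40,000, mostly spurious. We should admit those extra reading frames only with reproducible transcript support and evidence of coding, such as codon bias, peptides or ribosome footprints. Running shuffled intergenic sequence through the same step would estimate the chance background, and unsupported predictions should be reported separately.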